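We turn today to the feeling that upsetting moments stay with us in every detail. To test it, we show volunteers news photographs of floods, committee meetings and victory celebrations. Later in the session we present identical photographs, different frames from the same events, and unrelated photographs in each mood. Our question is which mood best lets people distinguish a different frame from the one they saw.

Who would excel at rejecting those frames in an old/new test? Someone who slept through the slides would. "New" covers both "I see what changed" and "nothing comes back to me."

We therefore allow a third answer, "similar," for pictures that resemble a studied one. For every volunteer and mood, our measure is how often different frames receive that answer, minus how often unrelated photographs do. The subtraction corrects for a general fondness for that key. Tally "new" separately, because the meetings could finish first on that tally and last on noticed changes.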